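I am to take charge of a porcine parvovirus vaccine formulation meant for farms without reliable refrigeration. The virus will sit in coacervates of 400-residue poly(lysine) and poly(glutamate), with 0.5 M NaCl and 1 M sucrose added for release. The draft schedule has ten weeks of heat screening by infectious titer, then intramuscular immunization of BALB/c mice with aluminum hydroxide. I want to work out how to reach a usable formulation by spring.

I must immunize with unheated material before any heat screening. This preparation raises less IgG than an equal nominal dose of free virus even when it has never been warmed, so I could spend ten weeks preserving infectivity and overlook a weak antibody response.

I need four groups: coacervate-derived antigen, free antigen in buffer, free antigen in release solution, and polypeptides only. Antigen and alum doses must match. The third group earns its cages because it shows whether salt and sucrose do harm without any polymer present.

Before dosing, I will put the treated material under the microscope at injection concentration. Our release solution recovers about as much infectivity as 2 M NaCl while leaving some coacervate intact, so titer will not tell me that the droplets are gone.

I will run serum dilutions against native antigen and divide the coacervate group's geometric mean titer by that of each free-antigen group, with confidence intervals. I expect a gap that ELISA can detect, though I will not assume its size or read it as weaker protection.

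If the gap appears, I will mix equal antigen with alum in buffer, in release solution, and in release solution plus polypeptides. After pelleting, the adsorbed fraction is 1 − (supernatant antigen / total antigen). Droplets sediment too, so each condition needs a blank without alum.

Should release solution alone lower adsorption or IgG, I will try diluting or exchanging it, watching for droplets returning as the salt drops. Otherwise I will try removing the polypeptides before adding alum, and measure how much antigen goes with them. Shorter or charge-patterned chains might ease release, although shorter ones can sacrifice heat stability. Any fix has to prove itself by IgG.

I am rewriting the schedule with the four unheated groups at the top.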